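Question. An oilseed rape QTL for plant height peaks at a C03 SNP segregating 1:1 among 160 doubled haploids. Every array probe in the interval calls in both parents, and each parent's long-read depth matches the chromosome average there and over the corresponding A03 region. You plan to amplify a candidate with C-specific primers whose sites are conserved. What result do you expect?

Model answer. The target has a close relative in the other subgenome, so a clean genotype alone cannot prove that it is present. A SNP can segregate perfectly inside a segment that one parent has lost, probably because its probe reports the surviving homoeologue. C-specific primers then amplify just one parent.

Such a loss would leave a block of failed neighbouring probes and a relative depth near zero over C03, with about two over A03 if an A duplicate had replaced it. Here the probes all call, and both depths are about one, so both parents carry both copies.

I therefore expect a product from each parent. Sequence the two products, align them, and compare the alleles in the ordinary way.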